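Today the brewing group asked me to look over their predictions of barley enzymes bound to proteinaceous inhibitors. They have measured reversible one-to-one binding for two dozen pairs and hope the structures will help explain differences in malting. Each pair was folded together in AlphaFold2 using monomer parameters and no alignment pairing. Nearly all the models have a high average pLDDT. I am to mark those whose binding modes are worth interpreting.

Those high averages tell me mainly that the chains folded. Switching to interface pLDDT would pick out excellent poses, but I want the reasonably close ones too. Energy across the interface should distinguish those from failures more cleanly, presumably because failures tend to be so sparsely packed.

My first job is therefore to clear clashes without losing the poses. That means FastRelax with unramped starting-coordinate constraints on backbone and side chains, input rotamers, -ex1 and -ex2, optimised hydrogens and His/Asn/Gln flips. InterfaceAnalyzer can then give me REF15 cross-interface binding energies, and I'll tentatively mark everything at roughly −16 Rosetta units or below.

I'll add a second mark where pLDDT averages above 84 within 4 Å of the partner, counting no contact as zero. Models with only the energy mark stay in.

Not every lab finds this advantage, and energy depends on interface size and relaxation settings. Before replying, I'll compare energy, confidence and area on crystallised enzyme–inhibitor pairs, repeat that without the contactless models, and adjust my threshold accordingly.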